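Under the microscope, specks like dust tell a worm biologist that digestion has gone far enough. They are loose cells, a sign that the larvae's tough coats are opening to admit antibodies. Strains reach this point at different times, nobody knows why, and underdigested animals can stain falsely negative.

Infection researchers do their opening with a blade, slitting catheter pieces before growing bacteria on them and implanting them in rodents. Left whole, the tubes clog with tissue and immune cells. An effective antibiotic may then appear to fail, probably because it scarcely reaches the bacteria.

Both procedures guard against mistaking an obstructed route for a biological answer.

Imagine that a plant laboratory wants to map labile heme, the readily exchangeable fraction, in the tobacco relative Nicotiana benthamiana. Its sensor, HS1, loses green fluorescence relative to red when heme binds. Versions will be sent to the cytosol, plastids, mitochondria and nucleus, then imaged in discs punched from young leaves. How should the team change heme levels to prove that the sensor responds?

Here too the target is well wrapped, and a chemical that cannot penetrate the wrapping will make it seem unresponsive. The leaf's surfaces are the counterpart of the worm's coat and the clogged tube. Hemin, the bottled form of heme, would have to make the antibody's or antibiotic's journey. If it failed, a useful sensor might be abandoned.

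A hemin bath can indeed leave every compartment's signal unchanged, probably for lack of uptake. Laboratories have had differing results, so it merits a local check. But leaves have no proven equivalent of the digestion or the blade for this purpose.

The practical route is to enlist the plant's own heme production. A day in darkness on 0.5–2 mM 5-aminolevulinic acid, a heme precursor, in 20 mM Tris at pH 7.4 should lower the green-to-red ratio against buffer alone. A day on 125–500 µM gabaculine, which blocks synthesis, should raise it. Hemin can be checked alongside, where a response only to precursor would implicate delivery. The team should look for these opposing shifts in the cytosol, plastids and mitochondria, because the nucleus barely responds to either treatment.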